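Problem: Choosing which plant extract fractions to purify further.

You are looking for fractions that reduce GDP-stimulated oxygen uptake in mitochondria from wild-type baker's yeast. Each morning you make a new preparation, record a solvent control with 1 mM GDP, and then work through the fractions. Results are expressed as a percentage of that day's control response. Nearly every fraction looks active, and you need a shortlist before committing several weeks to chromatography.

Likely cause: Your control always occupies the opening run. In fresh mitochondria, GDP can lift respiration roughly 2.3-fold on that run but only about 1.25-fold afterward, and the lower response lasts for hours. Against the opening increment alone, an inactive fraction can look about 80% inhibitory. Randomizing would merely hand the oversized response to another sample.

Existing data: Rescore fractions against later solvent controls if you have them and they agree. Otherwise, repeat the assay before shortlisting.

Remedy:

1. Prepare medium with 10 mM phosphate and 2 mM magnesium, free of phosphorylation inhibitors. Add 2 mM ATP, then 5 mM succinate.
2. Reserve the opening run for 1 mM GDP without solvent or fraction, and list it separately. Log how long after isolation each run starts.
3. Begin solvent runs 15–30 minutes later. Score each as the post-GDP rate minus its own baseline, and repeat until two in a row match within your usual precision.
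4. Interleave fractions and solvent in a balanced sequence. Base the number of repeats on the scatter of the settled response, which is only around 50 nmol O/min/mg.
5. End with solvent to check that the response has stayed level.
6. Using the interleaved runs, calculate percent inhibition as 100 × (1 − mean fraction increment / mean solvent increment). Shortlist fractions whose effect clearly exceeds the scatter.

If the controls seem too weak: A smaller response does not by itself mean the preparation has failed. Adding 1 mM ADP after GDP should give roughly double the baseline rate. Carboxyatractyloside or oligomycin should eliminate the GDP effect, but use them after everything else, since residues can imitate the decline.

Limits: The behavior is documented by a single laboratory, for one wild-type strain at this GDP concentration, and its mechanism is unproven. Waiting alone may not settle the response, so perform step 3 on every preparation.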